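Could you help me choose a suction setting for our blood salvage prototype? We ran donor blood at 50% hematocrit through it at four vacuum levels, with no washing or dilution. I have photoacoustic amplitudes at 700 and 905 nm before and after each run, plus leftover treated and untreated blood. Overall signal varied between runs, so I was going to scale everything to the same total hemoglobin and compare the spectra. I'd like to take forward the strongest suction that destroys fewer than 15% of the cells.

Please skip that scaling, because it would remove the information your choice depends on. In concentrated blood, apparent hemoglobin from near-infrared amplitudes drops roughly in step with the fraction lysed, even though true hemoglobin is conserved. The ratio between wavelengths changes little, so after scaling, even a harsh setting could look harmless. Estimate the damage first, then choose.

1. Give each donor a baseline by spinning untreated blood for its hematocrit, H0, and identifying its pre-run readings.
2. Confirm that the geometry was unchanged, and normalize peak-to-peak amplitudes for incident fluence and gain only.
3. For the two normalized amplitudes, solve Pi = εHb(λi)·a + εHbO2(λi)·b, where the ε values are the extinction coefficients of deoxyhemoglobin and oxyhemoglobin. Call a + b before the run T0, and after it T.
4. Calculate provisional lysis as 1 − T/T0 and surviving hematocrit as H0·T/T0.
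5. Fully lyse and clarify some of each donor's untreated blood. Blend it with the unlysed remainder to make replicate standards at 0, 10, 15, 20 and 30% lysis, and measure them the same way.
6. Fit provisional against known lysis and correct every run. The raw figure tends to exaggerate heavier damage, which could make you reject a usable setting.
7. Measure total hemoglobin chemically in runs and standards. Hemoglobin trapped in the device or thrown out with debris would also lower the signal.
8. Spin the treated samples. Up to around your cutoff, calculated hematocrit should be within about 10% of the spun value.
9. Select the strongest vacuum whose corrected lysis, including its upper uncertainty bound, stays under 15% across donors.

Treat this as a coarse bench screen with limited validation. Losing a fifth of the cells should be visible, whereas losing a few percent often will not be. Your replicates will show whether you can resolve 15%. Settle borderline settings with a supernatant hemoglobin assay.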